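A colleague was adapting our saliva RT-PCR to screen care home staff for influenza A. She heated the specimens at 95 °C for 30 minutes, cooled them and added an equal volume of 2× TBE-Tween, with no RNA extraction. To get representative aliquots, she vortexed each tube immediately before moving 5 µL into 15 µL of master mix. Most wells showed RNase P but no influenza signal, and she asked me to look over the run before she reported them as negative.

I would repeat the run without that last vortex. It resuspends particulates that probably inhibit the reaction, which can delay Ct by several cycles and push a true positive beyond the cutoff.

She should finish mixing when the buffer goes in, stand the tubes upright at room temperature for at least five minutes, and take the 5 µL from the upper liquid. Any tube that gets shaken must settle again.

Her RNase P results offer little reassurance, because even settled saliva can lose the viral signal while that control amplifies normally. A separate aliquot spiked with inactivated virus is a more direct check. If the spike fails, or a negative staff member seems to have influenza, she should extract RNA or request a swab.

Support for settling is limited to spiked SARS-CoV-2 samples, and laboratories differ in what they find. Before adopting it for influenza, she should spike a few dozen individual negative salivas before heating, run each both mixed and settled in replicate, and compare detection rates and Ct values.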